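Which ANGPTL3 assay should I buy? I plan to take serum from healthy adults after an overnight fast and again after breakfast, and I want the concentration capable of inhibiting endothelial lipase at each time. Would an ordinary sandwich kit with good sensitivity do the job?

Use a trimer assay with monoclonal 1G12 as both capture and detection antibody, calibrate it with verified trimer, and measure ANGPTL3/8 separately, since that also inhibits the enzyme. Fasted or fed, healthy serum's most plentiful ANGPTL3 is full-length monomer, which is probably inactive. A total kit includes it and reads far above the trimer level. With one antibody on both sides, capture blocks the monomer's sole epitope. Before adopting another clone, confirm in size-fractionated, spiked serum that it detects added trimer and largely ignores added monomer.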